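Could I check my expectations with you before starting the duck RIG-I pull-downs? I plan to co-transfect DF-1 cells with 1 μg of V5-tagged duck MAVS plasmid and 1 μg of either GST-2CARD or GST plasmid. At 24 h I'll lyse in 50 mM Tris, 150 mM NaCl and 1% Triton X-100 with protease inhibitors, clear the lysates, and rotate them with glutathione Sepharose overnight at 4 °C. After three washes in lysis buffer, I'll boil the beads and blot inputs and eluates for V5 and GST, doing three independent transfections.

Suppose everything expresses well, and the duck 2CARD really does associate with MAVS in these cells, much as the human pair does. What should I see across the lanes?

Your design puts both partners in the same cells, and the isolated CARDs are constitutively active, so you need no RNA stimulus. Triton at 1% with physiological salt should release MAVS from mitochondria while preserving both the CARD assembly and GST binding to glutathione.

One thing I would consider is that activated MAVS forms large, detergent-resistant assemblies, some of which could pellet when you clear the lysate. That would have to remove nearly all the bound MAVS to give a false negative. With both proteins overexpressed and an ordinary microcentrifuge spin, plenty of complex should remain, so at most I would expect a somewhat weaker V5 input in the 2CARD sample. Keeping the pellet lets you check if that happens.

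The opposite risk is that overexpressed MAVS sticks to the beads during the overnight rotation. Background would have to approach the specific signal to confuse you, which is unlikely after three detergent washes, and your GST-only lane measures it directly.

You should therefore see V5-MAVS in both inputs at broadly similar levels, running at very roughly 70 to 85 kDa, perhaps with some smaller products. In the eluates, expect a clear V5 band with GST-2CARD and little or none with GST alone, probably representing a modest fraction of the total MAVS. The GST blot should show free GST near 26 kDa and GST-2CARD near 50 kDa in their respective inputs, both enriched in the eluates. Free GST will often be the stronger band, and the fusion may show a ladder above it consistent with ubiquitination, plus a little cleaved GST below. That pattern across your three transfections would support association of duck 2CARD with MAVS, although it would not by itself prove direct contact.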